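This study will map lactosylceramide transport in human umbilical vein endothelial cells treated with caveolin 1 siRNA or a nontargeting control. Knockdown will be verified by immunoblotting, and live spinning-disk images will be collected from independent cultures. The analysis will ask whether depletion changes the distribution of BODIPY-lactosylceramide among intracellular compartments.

The primary outcome will be the fraction of probe overlapping LysoTracker, scored blind, after loading with 5 µM albumin-complexed probe for 3 hours at 37 °C, washing and chasing for 1 hour. Fifteen-minute uptake will serve only as a control, because it looks normal in some immortalized mouse fibroblast knockouts that later accumulate glycosphingolipid in late endosomes or lysosomes. Since laboratories report differing results and endothelial knockdown may not behave likewise, a pilot will come first. We will expand this design if comparably labeled, depleted cells show increased overlap only after prolonged loading.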